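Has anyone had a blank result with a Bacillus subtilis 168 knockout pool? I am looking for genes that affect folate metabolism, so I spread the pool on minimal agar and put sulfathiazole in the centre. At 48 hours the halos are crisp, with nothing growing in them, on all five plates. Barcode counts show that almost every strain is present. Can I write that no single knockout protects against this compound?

The detail that stands out is a sulfonamide read at only 48 hours. In laboratory E. coli, that is generally long enough for other drug classes, but sulfonamide-resistant mutants can take about a week to appear. They stay partly inhibited inside the halo while the lawn, which sees little drug, finishes growing. Crisp edges, complete barcodes and five matching plates cannot rule that out, so your result is inconclusive for now.

Put the plates back, protected from drying, and count colonies inside the halos daily for at least seven days. Run parent-only plates for the same duration, starting a fresh matched set if you have none. These show what spontaneous mutation and fading inhibition produce on their own.

The one-week figure comes from E. coli on one medium and may not fit Bacillus. Choose your endpoint from when the library count minus the parent count levels off. Then sequence the colonies and retest genes found at least twice, using the same incubation. If the halos remain empty, write that no resistance was detected under those conditions.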